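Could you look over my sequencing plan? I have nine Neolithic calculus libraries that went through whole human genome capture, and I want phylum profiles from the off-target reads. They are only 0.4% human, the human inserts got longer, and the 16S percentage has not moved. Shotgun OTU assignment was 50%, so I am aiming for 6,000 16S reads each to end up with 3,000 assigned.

Your 50% was measured before capture. Enrichment can roughly halve that rate, despite all three of your reassuring signs. Multiply 16S reads by the shotgun rate and then by 0.5: you should expect about 1,500 assigned. Aim for 12,000 16S reads instead, provided duplication is low enough to justify it.

Evidence for the factor is slim, so confirm it by analyzing a few libraries identically with and without capture. Then compare those pairs at equal assigned depth. The remaining reads should still give you similar phylum profiles.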